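Is a weak signal best cured by adding more sample? In PCR testing of sheep nasal swabs, full-strength DNA can miss carriers of a respiratory microbe that a tenfold dilution detects. The extract contains an inhibitor, possibly background DNA. Wherever target and inhibitor come in the same liquid, raising one raises the other.

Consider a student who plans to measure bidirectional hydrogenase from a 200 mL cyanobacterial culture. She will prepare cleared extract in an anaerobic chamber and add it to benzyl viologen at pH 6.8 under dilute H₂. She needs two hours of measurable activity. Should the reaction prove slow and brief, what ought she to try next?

Her enzyme is also delivered with much else, so a larger dose would increase any interference along with it. The extract corresponds to the swab DNA, and its inhibitors are probably small molecules or residual oxygen. Using more could waste material and still understate activity per milligram.

Dilution is not an established cure here, but a protein can be separated from small molecules by size. Since even anoxically handled extract can stall in about thirty minutes, she should desalt it in anoxic buffer, then add fresh reduced glutathione to 2.5 mM at 0.5 mg/mL protein. The thiol probably favours reactivation. With both steps, she can expect roughly twice the peak rate and activity lasting through her two hours.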